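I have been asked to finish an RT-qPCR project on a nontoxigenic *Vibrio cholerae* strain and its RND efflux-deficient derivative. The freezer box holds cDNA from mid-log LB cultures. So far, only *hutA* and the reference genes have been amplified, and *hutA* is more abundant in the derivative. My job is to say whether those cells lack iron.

Counting native transcripts won't tell me which regulator raised them. In this kind of mutant in LB, CpxR induces *hutA* while other Fur targets stay level. I'll amplify *irgA*, *tonB1* and *vibF* from the stored cDNA, then measure all four genes in *cpxR* deletions of both strains. Several mutant-to-parent ratios remaining high would support iron shortage. A lone *hutA* increase that disappears without CpxR means envelope stress. I won't rely on an iron-treated sample, because iron, like blocking siderophore synthesis, also shuts down Cpx.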